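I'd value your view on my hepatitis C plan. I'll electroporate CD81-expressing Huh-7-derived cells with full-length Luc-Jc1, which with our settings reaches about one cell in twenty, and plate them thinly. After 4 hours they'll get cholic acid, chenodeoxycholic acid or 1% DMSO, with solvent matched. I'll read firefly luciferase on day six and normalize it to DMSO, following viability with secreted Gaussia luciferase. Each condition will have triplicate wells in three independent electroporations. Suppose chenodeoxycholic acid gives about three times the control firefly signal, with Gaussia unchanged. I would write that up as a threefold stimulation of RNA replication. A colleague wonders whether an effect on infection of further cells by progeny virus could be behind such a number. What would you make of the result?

The question is which cells are making luciferase by day six. Luc-Jc1 produces infectious progeny, your cells express CD81, and about 95% start out uninfected and available. With a round of infection taking roughly one to two days, there is time for several. Thin plating slows early spread, but virus travels through the medium and the cells keep multiplying, so secondarily infected cells could supply much of your signal.

The effect needed is modest. A roughly 1.4-fold gain in assembly, release or entry, compounded over three rounds, gives about threefold with no change in RNA replication per cell. A small replication gain could be amplified in the same way. Unchanged Gaussia argues against a large difference in viability, but cannot separate these explanations.

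Your colleague is therefore right. You could report that chenodeoxycholic acid triples the reporter signal in a spreading infection, but not that it stimulates RNA replication threefold. To test that, repeat the treatment with an envelope-deleted or subgenomic reporter, or block spread with anti-CD81, reading at 24, 48 and 72 hours relative to the 4-hour signal. An increase that persists without spread would support an effect on replication and give you its size.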